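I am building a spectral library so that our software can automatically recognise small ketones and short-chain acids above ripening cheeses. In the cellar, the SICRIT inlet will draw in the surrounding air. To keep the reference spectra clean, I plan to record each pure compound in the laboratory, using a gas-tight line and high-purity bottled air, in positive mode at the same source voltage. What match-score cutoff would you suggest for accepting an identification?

Record the library in humidified air before choosing any cutoff. Pass around three quarters of the intake through a pure-water bubbler, equilibrate for no less than eight minutes, and maintain that humidity for every standard.

Cellar air will give mostly MH⁺ and hydrates, whereas your bottled air could give almost no intact ketone ions. It is tempting to expect NO⁺ adducts there, but proton transfer can persist through a reagent at m/z 29, provisionally N₂H⁺. Because N₂ binds a proton some 320–350 kJ/mol more weakly than ketones do, the products fall apart. Your entries would resemble collision-induced dissociation spectra, with 2-pentanone appearing at 45 instead of 87. Acids also fragment, though they keep more MH⁺. No cutoff could repair that mismatch.

Compare laboratory and cellar blanks from m/z 10 upwards. Both should show water clusters at 37 and 55, without a dominant 29. Store any dry spectra separately. Little is known about intermediate humidities, so present known standards in the cellar too, and set the cutoff where it separates their correct and incorrect matches.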